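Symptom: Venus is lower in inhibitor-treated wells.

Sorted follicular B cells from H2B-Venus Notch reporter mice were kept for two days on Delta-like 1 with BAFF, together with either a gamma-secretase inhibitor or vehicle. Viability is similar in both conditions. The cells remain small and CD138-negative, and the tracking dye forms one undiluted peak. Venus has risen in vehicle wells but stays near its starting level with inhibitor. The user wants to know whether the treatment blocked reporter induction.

Most people would first compare median Venus between wells, and here that is correct. Brightness becomes misleading when B cells head toward plasma cell fate, where dim cells are more frequent even at matched divisions, or when samples include marginal zone cells, which can be dim despite high Hes1. These follicular cells stayed undivided and undifferentiated, so neither concern applies. Gate live singlets, subtract reporter-negative background and compare inhibitor with vehicle for each mouse. Report a reproducible difference as inhibition of reporter induction.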